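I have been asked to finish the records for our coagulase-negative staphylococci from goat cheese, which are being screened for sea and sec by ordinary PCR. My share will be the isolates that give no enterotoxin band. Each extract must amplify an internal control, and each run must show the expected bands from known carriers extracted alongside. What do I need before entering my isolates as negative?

The result that needs extra work in these organisms is a positive. A faint enterotoxin band can have the right sequence yet come from template a thousand to millions of times scarcer than in a carrier, and some traces survive five single-colony passages. If I were claiming carriage, I would want qPCR of the target, normalized to single-copy tufA and compared with a verified carrier, or the gene located in a genome sequence.

My isolates, though, are the ones with no band. Trace template adds positives, and it does not hide a gene that is present in every cell. Measuring abundance would be answering a question that these isolates do not raise.

The usual controls cover what matters here. The internal control shows that each extract contains amplifiable DNA, and the known carriers show that extraction and both enterotoxin assays worked. I will repeat any test whose controls fail and enter the rest as PCR-negative for sea and sec, without qPCR.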